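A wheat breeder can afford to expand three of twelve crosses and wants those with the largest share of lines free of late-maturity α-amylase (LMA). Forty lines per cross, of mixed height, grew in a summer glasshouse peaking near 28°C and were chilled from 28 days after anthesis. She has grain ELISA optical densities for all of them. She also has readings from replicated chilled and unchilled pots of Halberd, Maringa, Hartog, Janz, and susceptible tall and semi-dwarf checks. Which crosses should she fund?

Each cross's share is a count of lines below a cutoff, so the investment depends on where that cutoff comes from.

A reading consists of assay background plus whatever enzyme the grain made. A negative control represents background only if it stays low under the entries' treatment. Halberd and Maringa, the customary choices, earned their reputations without chilling. Their resistance comes from altered LMA-1 alleles on chromosome 7B, and warm growth followed by a cool shock can overcome it. Their enzyme then raises the cutoff, and crosses full of moderately susceptible lines look clean. A separate tall cutoff would especially flatter the taller crosses.

The calculation must therefore run as follows.

1. Take Hartog and Janz, which normally stay low after shock, as the negatives. Confirm that they were treated exactly like the entries, and note the actual temperature drop.
2. Verify that both read near their unchilled values and that the chilled susceptible checks read clearly higher. Otherwise, repeat the run.
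3. Read unchilled Halberd and Maringa as the baseline and chilled ones as a gauge of severity. Neither enters the cutoff.
4. From the log optical densities of the chilled negatives, calculate cutoff = mean + 3 standard deviations. This convention needs local validation.
5. Retest tall lines that fail narrowly, since semi-dwarf negatives can be strict.
6. Before writing off summer-only failures, regrow them unshocked at 22–23°C by day and 15°C by night. Summer shocks can reorder lines, and this cooler regime appears to reflect field behavior better.
7. Divide passing lines by tested lines within each cross, and rank the crosses.

Laboratories differ on how far the tall standards rise, so the breeder should compare her own chilled and unchilled pots to see whether it happened here.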